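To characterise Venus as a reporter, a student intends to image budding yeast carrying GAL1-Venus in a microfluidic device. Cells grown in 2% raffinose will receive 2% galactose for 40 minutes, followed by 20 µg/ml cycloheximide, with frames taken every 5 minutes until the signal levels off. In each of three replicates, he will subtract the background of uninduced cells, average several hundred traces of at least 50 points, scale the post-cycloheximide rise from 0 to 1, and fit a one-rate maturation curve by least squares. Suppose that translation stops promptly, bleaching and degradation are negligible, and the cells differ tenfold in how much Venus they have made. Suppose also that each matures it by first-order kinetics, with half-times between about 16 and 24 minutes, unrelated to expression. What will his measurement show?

Venus becomes fluorescent only after it folds and its chromophore forms, with oxidation usually the slow step. Cycloheximide stops new synthesis, so the subsequent rise comes from protein that was already made but still dark. In each cell this rise follows A(1 − exp(−kt)), where A is the size of the dark pool and the half-time is ln 2/k.

Averaging could in principle misrepresent the cells, since a sum of exponentials with different rates is not itself a single exponential. The tenfold variation in expression does no harm, however. It changes A, and because it is unrelated to k, bright cells do not pull the rate in either direction. The spread of rates is also too narrow to matter. After 20 minutes, a cell with a 16-minute half-time has completed about 58% of its rise and one with a 24-minute half-time about 44%. Even an equal mixture of these extremes gives 51%, and stays within roughly 1% of the full rise from a single exponential throughout. Slower cells hold slightly more dark protein when translation stops, but that extra weighting shifts the estimate by only a fraction of a minute.

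He will therefore see a smooth rise that is well fitted by one rate, with a half-time of about 20 minutes, reaching roughly 95% of its plateau by 90 minutes. The three replicates should agree closely, and the fitted value will fairly describe maturation in a typical cell.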